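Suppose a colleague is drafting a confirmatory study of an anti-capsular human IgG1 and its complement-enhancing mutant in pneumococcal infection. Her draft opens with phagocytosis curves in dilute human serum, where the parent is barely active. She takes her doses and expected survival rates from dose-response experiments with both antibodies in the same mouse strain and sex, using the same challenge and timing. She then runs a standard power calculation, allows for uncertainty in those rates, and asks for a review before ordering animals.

The thing to check in a draft like this is where the expected difference comes from. Trouble arises when it is taken from dilute human serum. A wild-type anti-capsular antibody can do almost nothing there and still protect mice, as is known for one pneumococcal antibody, so assuming that the parent behaves like buffer can leave a study underpowered. If the plate were her only evidence, I would ask for a titration in recipient-mouse serum and for a parent group at three times the mutant's dose as well as an equal-dose group.

Her numbers, however, come from both antibodies tested over a range of doses in the very model she will use. Whatever protection the parent gives is already in her estimates, and the human-serum curves never enter the calculation. Another plate could not improve on that evidence, since mouse serum isn't established as a better predictor of protection even than human serum.

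The ordinary power calculation is appropriate. I would approve the design and order the animals.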